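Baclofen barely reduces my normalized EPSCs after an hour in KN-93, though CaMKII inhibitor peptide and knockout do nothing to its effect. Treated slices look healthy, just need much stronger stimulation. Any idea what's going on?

My best bet is that KN-93 has already suppressed transmission through an off-target action, and normalizing is hiding it. Needing much stronger stimulation is the clue. KN-93 inhibits voltage-gated calcium and potassium channels independently of CaMKII, and baclofen reduces release largely by inhibiting presynaptic calcium channels, so you may have lost much of the baclofen-sensitive component. I'd trust the peptide and knockout, provided at least one reaches the presynaptic cells.

The stronger stimulus could also be recruiting different, less baclofen-sensitive fibers, or contaminating the EPSC with artifact or direct activation of the cell. Repositioning the electrode and lowering the intensity should help with either. Apply NBQX and APV at the end and subtract whatever remains.

First compare raw EPSC amplitudes, stimulus intensities and any paired-pulse ratios in your existing data. Then wash KN-93 onto a naive slice at fixed stimulus strength, using paired pulses 50 ms apart. Field recordings make the hour easier and give you the fiber volley. A falling response with a stable volley and rising paired-pulse ratio points to reduced release, whereas a shrinking volley means reduced axonal excitability.

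Interleave slices treated with vehicle and with KN-92, the CaMKII-inactive analog, matching concentration and duration. If KN-92 also blunts baclofen, the effect is off-target. A negative result is less decisive, since their side effects aren't identical. You can also lower extracellular calcium in untreated slices to produce similar depression, then turn up the stimulus and test whether that alone weakens baclofen's effect.

If you still need a bath-applied inhibitor, try myristoylated AIP or tatCN21 at around 5 µM, with a control peptide. This is especially worthwhile if your peptide was only in the recording pipette and the knockout was postsynaptic, because presynaptic CaMKII would then be untested.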